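How can a carefully matched control conceal a real effect? In E. coli, arabinose switches on CRISPR silencing, so controls receive it too. But this sugar can shut down a carbon-utilization target by itself, probably through catabolite repression, leaving even excellent guides little to silence.

In rats, injected vancomycin serves as a comparison for oral dosing because it supposedly misses the gut. Nevertheless, repeated injections depress microbiome-related metabolites, possibly because some drug travels in bile. Both controls perform part of the treatment's work.

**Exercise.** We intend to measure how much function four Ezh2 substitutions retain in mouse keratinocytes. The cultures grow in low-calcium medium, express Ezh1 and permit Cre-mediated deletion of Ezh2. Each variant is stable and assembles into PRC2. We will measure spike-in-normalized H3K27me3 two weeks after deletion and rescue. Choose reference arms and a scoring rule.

**Solution.** The lower reference will itself be manipulated, and if that manipulation favors the outcome, the variants will receive too little credit. Deletion without rescue resembles the injection, with EZH1 offering an unintended route to the same readout. As with arabinose, the usable range would shrink, and the weakest variants would suffer most. We cannot drop the deletion as we might the sugar, so we must match its background.

In human leukemia cells, losing EZH2 elevates EZH1 protein, while restoring it, with or without catalytic activity, lowers EZH1 again. This probably explains why an empty-vector zero subtracts too much. Keratinocytes may behave similarly, so design the assay to find out.

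Run wild type, catalytically dead rescue, empty vector and undeleted cells beside the variants. Match expression, verify the dead protein's assembly and blot EZH1 everywhere. Within each replicate, use 100 × (variant − dead)/(wild type − dead). Accept empty vector as an alternative zero only if it coincides with the dead rescue.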